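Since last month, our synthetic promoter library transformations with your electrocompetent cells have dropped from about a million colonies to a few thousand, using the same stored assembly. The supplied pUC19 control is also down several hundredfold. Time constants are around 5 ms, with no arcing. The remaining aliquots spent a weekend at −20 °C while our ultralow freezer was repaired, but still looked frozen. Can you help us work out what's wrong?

The weekend at −20 °C almost certainly damaged the cells. Electrocompetent cells need to stay near −80 °C and can lose orders of magnitude in efficiency at −20 °C while still looking frozen. Your pUC19 control has fallen about as much as the library, which points away from the assembly, and the normal time constants argue against salt carryover. Refreezing won't restore them, so you'll need fresh cells.

To confirm, transform an old and a new aliquot side by side with 10 pg of pUC19. Use the settings supplied with the cells, typically 1.8 kV, 25 µF and 200 Ω for a chilled 1 mm cuvette. Immediately add about 1 mL of warm recovery medium, shake for an hour at 37 °C, and plate 100 µL of neat, tenfold and hundredfold dilutions. At 10¹⁰ colonies per µg, the hundredfold plate should have about 100 colonies.

If the fresh cells also perform poorly, check what the transformations share. Try fresh recovery medium and newly poured plates with the correct antibiotic concentration, then check that the programmed voltage matches the cuvette gap, since a wrong voltage can still give a normal time constant. If pUC19 recovers but the library stays low, make a fresh assembly, clean it up and elute in water.

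Before storing replacements, verify the repaired freezer's temperature with an independent probe, and keep the cells toward the back. Any other competent cells that shared that weekend are suspect too. The old aliquots can still serve for routine transformations of intact plasmid.

Save your remaining assembly for the new cells, and repeat the recent library transformations, because a few thousand colonies may have lost much of your diversity. Run one pilot, then pool enough electroporations to give at least ten transformants per variant for a defined library.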